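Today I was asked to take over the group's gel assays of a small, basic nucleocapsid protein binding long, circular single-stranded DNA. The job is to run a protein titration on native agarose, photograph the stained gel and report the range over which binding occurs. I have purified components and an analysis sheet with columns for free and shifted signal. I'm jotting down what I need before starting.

A quick tally of everything above the free band could report aggregation as binding and miss the individual complexes altogether. Mature NCp7 pulls a dilute circle into a particle small enough to run faster than naked DNA, despite being heavier and less charged. Smears and well signal come later, when particles fuse.

I therefore need separate columns for fast, unchanged, slow and aggregated material. I'll start at 1 ng/µL DNA, roughly 3 µM nucleotides, with 1 mM magnesium and 100 mM NaCl at pH 7.4, for half an hour at 37 °C. My series must pass through one protein per 8–10 nucleotides, where I expect the greatest mobility.

The ratio alone won't protect me from aggregates. High concentration promotes them, as do excess protein, low salt, omitted magnesium and linear strands. If a lane smears, I'll repeat it with both components diluted together and look for the fast band, then verify compaction by light scattering.

I must also check which protein form we have. NCp15 retards DNA, NCp9 aggregates readily, and other proteins would need their own thresholds measured.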